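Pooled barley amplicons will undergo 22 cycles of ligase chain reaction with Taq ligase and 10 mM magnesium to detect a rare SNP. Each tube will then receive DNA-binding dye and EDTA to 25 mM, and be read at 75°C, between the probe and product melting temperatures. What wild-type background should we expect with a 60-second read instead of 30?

Comments: The mixture will spend longer warm while being measured. Wherever an enzyme remains active, measuring time is also reaction time, and errors can accumulate. In real-time ligase chain reaction, each cycle's read probably lets ligase join fleetingly bound probes, whose products then amplify and hide rare alleles.

That requires working ligase, however. Here EDTA sequesters the magnesium that the enzyme needs before the only read, and no cycling follows. Expect the same background at either duration, and proceed as drafted.

1. Cycle the pools with the usual standards and wild-type controls.
2. Add the dye and EDTA, and mix.
3. Read at 75°C for 60 seconds.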